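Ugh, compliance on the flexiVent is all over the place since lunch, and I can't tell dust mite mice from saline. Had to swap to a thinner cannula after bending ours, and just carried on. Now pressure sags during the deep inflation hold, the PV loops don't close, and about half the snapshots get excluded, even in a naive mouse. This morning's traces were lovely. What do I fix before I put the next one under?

You almost certainly have a leak, most likely where the trachea is tied around the thinner cannula. That explains the sagging hold, open loops and excluded snapshots. You also need to redo the tube calibration, because the software is still correcting for the old cannula, but that alone won't stop a leak.

Before the next mouse:

- Seat the cannula firmly, block its tip and run the leak test or a pressure hold at 30 cmH2O. If it holds, the tracheal seal is your suspect.
- If it sags, remove the cannula and block the Y-piece. Holding now points to the cannula or its hub. If it still leaks, reseat the tubing disturbed during the swap, then check the expiratory valve for moisture or debris.
- Go back to the original gauge if you can. An 18G blunt needle, smooth and of similar length, suits most adult mice. A 20G can work, but needs more careful tying and adds resistance.
- Repeat the closed and open tube calibrations with the exact cannula you will use.

Use a naive mouse first, or practise the seal on a fresh carcass. Keep the incision small, advance the tip a few millimetres while staying above the carina, and tie two snug ligatures on the lung side of the cut. Support the tubing so it doesn't pull on the trachea.

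Run a deep inflation before starting the script. You want a steady plateau, loops like this morning's and snapshot COD values of at least 0.95. If it still sags, put a drop of saline on the tie and look for bubbles. If it holds but snapshots still fail, look for breathing efforts and check anaesthetic depth. If you can't get a seal, postpone the remaining mice.

Exclude every recording since the swap, including accepted snapshots, because a leak can't be reliably corrected afterwards. This morning's data stand, and the afternoon's tell you nothing about whether the dust mite model worked.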